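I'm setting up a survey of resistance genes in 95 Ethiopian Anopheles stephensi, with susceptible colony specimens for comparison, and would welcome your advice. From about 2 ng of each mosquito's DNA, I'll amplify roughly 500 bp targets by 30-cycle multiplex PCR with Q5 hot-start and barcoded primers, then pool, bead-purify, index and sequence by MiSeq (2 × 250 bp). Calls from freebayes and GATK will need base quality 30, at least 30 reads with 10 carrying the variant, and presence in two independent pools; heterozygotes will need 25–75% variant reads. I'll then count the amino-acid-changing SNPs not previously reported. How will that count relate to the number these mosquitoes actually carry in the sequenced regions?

Errors deserve a look because almost any artefact will be unreported, and most random coding changes alter an amino acid. You also cannot assume that they cancel against the colony, whose specimens may have better-preserved DNA, less diversity and closer matches to your primers. The filters have to work on their own.

Here they should. Two nanograms is roughly 8,000 haploid genome copies, so even a first-cycle polymerase error or a damaged template base starts far below 25% of the molecules. You would need to be down to a handful of amplifiable copies for it to resemble a heterozygote. Q5 errors accumulated over 30 cycles, and Q30 miscalls at about one in a thousand, also fall orders of magnitude short at any one site. Recurrent artefacts from misalignment or co-amplified paralogues could pass both callers, but would tend to appear as heterozygotes in nearly everyone, including the colony, making them recognisable.

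Losses are more plausible. Primer-site variation in field mosquitoes can hide an allele, and weak amplicons or the barely overlapping read ends can fail your thresholds, although a shared variant has several chances of being detected. The two-pool rule costs little if each mosquito is amplified in both pools. If the pools contain different mosquitoes, it excludes variants carried by only one individual, which could be an appreciable share of the novel ones. You can gauge that by tallying the otherwise passing single-pool calls.

Expect your count to represent real polymorphisms, with little or no inflation from PCR or sequencing error. It should be close to the true number for variants represented in two pools at well-covered sites, and a conservative figure for the total. Go ahead as planned, report the callable fraction of each target, and re-amplify single-pool candidates if you want the rarest variants included.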